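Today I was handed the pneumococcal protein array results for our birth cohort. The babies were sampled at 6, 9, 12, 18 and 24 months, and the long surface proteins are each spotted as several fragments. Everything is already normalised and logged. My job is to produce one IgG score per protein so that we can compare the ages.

My instinct is to take the maximum, but a fragment already high at six months, perhaps saturated, could hide rises elsewhere. It would always win, so looking for switches wouldn't warn me. I'll correlate fragment pairs across ages within each baby, average over pairs and babies, and plot bright proteins that correlate no better than background ones. Where a flat leader overshadows changing fragments, I'll average all their log signals at every age, including the leader's. Evidence that this is widespread is thin, so the plots come first.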